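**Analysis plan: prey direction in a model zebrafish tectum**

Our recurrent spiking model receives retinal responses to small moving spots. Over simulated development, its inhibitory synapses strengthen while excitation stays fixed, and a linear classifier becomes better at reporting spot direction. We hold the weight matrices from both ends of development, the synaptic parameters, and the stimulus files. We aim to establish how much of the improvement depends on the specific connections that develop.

The primary control will be an untrained network with mature excitation/inhibition balance, which could reproduce most of the improvement. Shuffling alone would overstate the role of connectivity if it left strongly driven cells under-inhibited.

We will sample weights from the initial distribution, scale inhibition to its mature mean, disable plasticity, and confirm mature-like firing under identical stimuli. After refitting classifiers, we will report (mature − control) / (mature − initial) from held-out accuracies, with intervals across seeds. Values near zero will indicate that balance suffices. If accuracy approaches ceiling, we will repeat with closer directions.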